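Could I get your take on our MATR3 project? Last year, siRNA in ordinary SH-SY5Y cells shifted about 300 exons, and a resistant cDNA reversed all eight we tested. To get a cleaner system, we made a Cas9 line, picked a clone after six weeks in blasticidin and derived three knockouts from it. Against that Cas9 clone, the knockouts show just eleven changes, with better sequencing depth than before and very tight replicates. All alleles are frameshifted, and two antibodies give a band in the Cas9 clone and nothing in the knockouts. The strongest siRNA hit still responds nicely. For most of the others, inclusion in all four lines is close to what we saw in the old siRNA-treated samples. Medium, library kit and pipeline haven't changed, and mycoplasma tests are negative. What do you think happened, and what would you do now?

I suspect your Cas9 clone was already short of MATR3 function before you made the knockouts. All four lines resemble the old knockdown, so the control is the odd one out. If the knockouts had simply compensated, inclusion would resemble untreated cells. Your rescue also argues against siRNA off-target effects.

There are three explanations worth considering:

- The clone has low MATR3, through clonal variation or the integration. A band and healthy growth don't show a normal amount, and tight replicates can't expose a weak control. Your strongest hit may need only a little protein, leaving it room to respond.
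- The clone has a different cell state. SH-SY5Y cultures are heterogeneous, and selection could have captured a subtype in which other regulators, such as PTBP1 and PTBP2, set these exons.
- The parental stock has drifted since last year, so the clone inherited the pattern.

I'd thaw an early vial of ordinary SH-SY5Y and grow it beside the current stock, the Cas9 clone and one knockout, at matched density without blasticidin. Run RT-PCR for your eight rescued exons and a quantitative MATR3 western, loading parental lysate at 100, 50, 25 and 12.5 percent with total protein normalisation. While they grow, compare the old control and Cas9 RNA-seq for MATR3, PTBP1, PTBP2 and state markers such as PHOX2B, HAND2, VIM and PRRX1.

Then express your cDNA in the Cas9 clone and a knockout, at graded doses reaching the parental level. Low starting protein and restored parental splicing would support the first explanation. Normal protein, altered markers and no rescue would favour cell state. If the current parental stock has also shifted, return to the early vial and check its STR profile. Meanwhile, don't call the unchanged exons independent of MATR3, since your eleven may be just the most sensitive targets.

For the rebuild, I'd electroporate Cas9 RNP into early parental cells, using two independent guides and a control guide, and assay the pools after seven to ten days, once protein loss is confirmed. If you need clones, take several per genotype and check that the controls match parental MATR3 levels and baseline splicing before sequencing. Keep the existing knockouts, because if they rescue, comparing add-back with empty vector gives you a useful system straight away.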